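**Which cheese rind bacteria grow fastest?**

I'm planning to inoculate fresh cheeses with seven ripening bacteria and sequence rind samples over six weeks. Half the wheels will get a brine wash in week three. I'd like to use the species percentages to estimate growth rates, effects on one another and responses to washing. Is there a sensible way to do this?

The natural first attempt is Lotka-Volterra regression on log-ratios, but it assumes a constant total population, and a developing rind multiplies enormously. With widely varying load, its growth rates can lose any correspondence with an absolute fit, while interactions and perturbation effects hold up better. That comes from just one antibiotic-treated mouse dataset. Whether cheese behaves likewise is an open question, so build in a comparison.

Measure total bacteria per square centimeter at each sampling and divide by the overall mean. Multiply the species proportions by these values and fit an absolute model alongside the log-ratio one, both with ridge. Subtract your reference species' absolute coefficients from the others, then correlate growth, interaction and washing terms separately. Also refit with wheels left out and with different growth and interaction penalties.

Keep only estimates that retain their sign and rank and agree between fits. If the variance of scaled load is around 1 or greater, borrow the rough mouse cutoff and don't name a fastest species from the log-ratio rates.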